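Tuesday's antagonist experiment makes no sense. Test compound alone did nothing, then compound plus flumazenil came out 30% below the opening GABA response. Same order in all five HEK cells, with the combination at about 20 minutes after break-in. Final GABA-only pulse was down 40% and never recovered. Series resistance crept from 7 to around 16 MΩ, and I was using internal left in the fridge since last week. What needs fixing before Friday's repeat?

This looks like rundown plus deteriorating access, since GABA alone fell further and never recovered. With a fixed order, that mimics a drug effect.

Use fresh or freshly thawed internal with 4 mM MgATP and 0.3 mM GTP, kept on ice, because nucleotides degrade in the fridge. Check series resistance before each pulse, compensate it, and reject cells that change by more than 25%.

Apply brief EC20 pulses a minute apart until three agree within 10%. Then vary the treatment order, include flumazenil alone and diazepam, and normalise each to its flanking GABA controls.

Before Friday, run GABA alone for 25 minutes. If it still fades, shorten the protocol or use perforated patch.

If the combination falls below GABA plus flumazenil in stable cells, run full curves with and without flumazenil, since potentiation at the benzodiazepine site may be masking inhibition elsewhere. If your compound does nothing either way, test whether it blocks diazepam potentiation, which would reveal silent binding.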